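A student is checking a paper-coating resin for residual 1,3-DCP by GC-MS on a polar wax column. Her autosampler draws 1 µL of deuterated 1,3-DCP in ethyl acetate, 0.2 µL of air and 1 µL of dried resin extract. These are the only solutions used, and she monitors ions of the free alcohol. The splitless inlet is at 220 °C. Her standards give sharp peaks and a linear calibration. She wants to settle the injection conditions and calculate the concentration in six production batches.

**Question 1. When does a layered injection of a chloropropanol call for an unusually cool inlet?**

It does so when one layer is a volatile silylating reagent that must react in the liner. MSTFA boils near 130 °C and is probably carried out of a 200–250 °C inlet before the reaction ends. A setting near 100 °C can then improve the response, though typically to less than half of that from full derivatization. Findings are not consistent among laboratories, so an analyst using that technique should check by comparing raw areas over a range of temperatures.

**Question 2. Should this student lower her inlet temperature?**

No. Her extra layer contains only an internal standard, and she detects the alcohol itself. There is no reagent to retain and no reaction to finish. The inlet's job is to vaporize the liquid and transfer it to the column, for which 220 °C is an ordinary choice. Her sharp peaks and linear calibration give no reason to change it. Cooling could slow transfer and leave more residue in the liner.

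**Question 3. How should she complete the measurement?**

She should first inject standards spanning the expected range, using the same layers, volumes and temperature as for the samples. She then fits the analyte-to-internal-standard area ratio against concentration.

Next she injects the extracts in replicate and calculates extract concentration as (area ratio − intercept) ÷ slope. Multiplying by extract volume and any dilution factor, then dividing by resin mass, gives the content of each batch.

Her internal standard enters at injection, so it cannot correct for extraction losses. She should therefore extract resin spiked at the reporting limit and check its recovery. Finally, she should run a procedural blank, a solvent blank after the highest standard and a closing check standard. If these pass, she can report all six batches.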